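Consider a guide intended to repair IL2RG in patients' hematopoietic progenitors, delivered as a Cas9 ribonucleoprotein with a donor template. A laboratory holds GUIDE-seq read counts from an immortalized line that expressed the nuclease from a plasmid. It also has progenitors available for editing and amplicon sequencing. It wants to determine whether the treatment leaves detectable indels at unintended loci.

Let c(i) be the cutting frequency at site i in the line, and t(i) the chance that a break is tagged and recovered. Among N genome copies, the expected number of recovered events is roughly m(i) = N × c(i) × t(i). Under simple Poisson sampling, the chance of recovering none is exp(−m(i)). Rarely cut or poorly tagged sites can therefore be absent from the hit list, G.

The quantity of interest is different. It is p(i), the indel frequency in treated progenitors. Testing G alone suffices only if every site with detectable p(i) belongs to G.

Sustained expression generally raises cutting, but it ensures neither tag recovery nor the same ordering of sites, which may depend on chromatin, repair and delivery. Thus p(i) can be at background throughout G and measurable outside it.

It follows that we need candidates chosen independently of c and t, and a direct measurement of p. Sequence similarity supplies those candidates.

1. Generate a predicted set, H, by a genome-wide search such as COSMID, initially allowing three mismatches at most within the 19 PAM-proximal bases.
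2. Form G ∪ H, typically dozens of loci. Filtering H by cell-line editing would bring back the dependence on c, so retain every member.
3. Deep-sequence this whole union in progenitors using the therapeutic nuclease, dose and delivery. The specificity claim rests on this measurement.
4. Estimate p(i) as the treated indel fraction minus the matched control fraction. Verify small differences in independent donors, preferably including patients.
5. Where editing is confirmed, repeat with high-fidelity Cas9, requiring preserved on-target indels, integration and viability.
6. Report both nomination routes, the number of loci examined with each nuclease and the detection limit.

This argument shows that misses are possible. Experimental support is limited and establishes neither their frequency nor that prediction is generally better. Checking whether confirmed sites fall outside G answers the question for this guide. Loci outside both sets remain unmeasured, as do large deletions and rearrangements.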